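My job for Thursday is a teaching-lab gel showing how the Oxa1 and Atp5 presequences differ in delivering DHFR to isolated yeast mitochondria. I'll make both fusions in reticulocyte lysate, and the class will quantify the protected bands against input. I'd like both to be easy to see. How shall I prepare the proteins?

I could strengthen the Atp5 band by precipitating with ammonium sulfate and dissolving in urea. However, the same treatment weakens import with Oxa1, as it does with Su9, for reasons still unresolved. Treating both would erase the very difference the class should see, and treating only Atp5 would also distort it. Denaturation belongs in yield experiments, once a side-by-side test shows that it gives more imported protein. This is a comparison, so I'll accept a fainter Atp5 band and add both fusions last, untreated, straight from their lysates.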